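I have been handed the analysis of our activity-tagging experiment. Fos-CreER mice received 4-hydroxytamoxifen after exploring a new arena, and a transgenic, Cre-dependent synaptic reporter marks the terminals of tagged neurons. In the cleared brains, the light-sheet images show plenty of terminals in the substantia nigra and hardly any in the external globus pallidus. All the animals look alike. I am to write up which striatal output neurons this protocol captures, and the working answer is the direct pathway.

A terminal appears in these images only if its neuron recombined, expressed the reporter, and delivered enough protein down the axon. A dark pallidum could reflect failure at any of those stages. Every mouse carries the same reporter, so a weakness in indirect-pathway neurons would make every brain look selective in the same way.

I therefore need to see this reporter light up pallidal terminals somewhere. I will cross it to Adora2a-Cre, which captures indirect-pathway neurons, and use our usual clearing and imaging. If the pallidum stays dark, our original blank tells me nothing about tagging.

I also need to repeat the arena experiment with a tracer at another locus, leaving driver, dose and timing alone. A broadly expressed, directly Cre-dependent nuclear reporter, combined with subtype markers, will tell me which cells recombine.

If the second tracer reveals pallidal axons that lead back to striatal somata, and local pallidal cells cannot account for them, I will accept that projection. For now I will write, "Nigral terminals were detected with this reporter; indirect-pathway neurons may also have been tagged."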